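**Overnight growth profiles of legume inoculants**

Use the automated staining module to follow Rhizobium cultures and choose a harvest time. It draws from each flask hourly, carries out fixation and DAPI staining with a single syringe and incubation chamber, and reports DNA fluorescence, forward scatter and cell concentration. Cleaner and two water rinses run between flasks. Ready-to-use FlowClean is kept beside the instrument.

1. Dilute the FlowClean to 1% (2.5 mL plus 247.5 mL ultrapure water). Full strength offers little more cell removal than water, and even 10% can warp DAPI patterns, confusing harvest decisions.
2. Flush all sample-contacting parts after each reading, because cells can cling anywhere. Follow with two ultrapure water rinses to reduce residue.
3. Treat faint populations cautiously, since around 1–4% of the previous sample persists. This wash won't achieve 0.1%.
4. Verify each strain using water blanks and hand-stained controls, as the supporting evidence is limited.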